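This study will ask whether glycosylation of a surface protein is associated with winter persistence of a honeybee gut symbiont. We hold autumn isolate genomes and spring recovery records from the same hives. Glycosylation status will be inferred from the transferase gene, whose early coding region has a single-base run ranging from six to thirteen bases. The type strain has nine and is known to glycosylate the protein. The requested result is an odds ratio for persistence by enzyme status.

Code the six-base and twelve-base alleles as missing in the enzyme status variable until their activity has been measured. Both preserve the frame, which will be recorded separately, but each alters the protein by one amino acid and might inactivate it. Coding them ON could put unglycosylated isolates in the glycosylated group and distort the odds ratio.

Nine-base alleles otherwise matching the type strain will be ON. Lengths of seven, eight, ten, eleven and thirteen will be OFF. The provisional logistic model will compare these two groups, allowing for clustering by hive. We will refit it under all four ON/OFF assignments of the two unresolved lengths and state whether the conclusion changes.

Because support for this precaution is confined to one enzyme, we will determine the assignments directly. Several independent isolates per length will undergo mass spectrometry alongside active and frameshifted controls, with run length and surface protein expression verified in each culture. Consistently modified lengths will enter the final model as ON, and consistently unmodified lengths as OFF. Discordant lengths will stay missing while other pathway genes are examined.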